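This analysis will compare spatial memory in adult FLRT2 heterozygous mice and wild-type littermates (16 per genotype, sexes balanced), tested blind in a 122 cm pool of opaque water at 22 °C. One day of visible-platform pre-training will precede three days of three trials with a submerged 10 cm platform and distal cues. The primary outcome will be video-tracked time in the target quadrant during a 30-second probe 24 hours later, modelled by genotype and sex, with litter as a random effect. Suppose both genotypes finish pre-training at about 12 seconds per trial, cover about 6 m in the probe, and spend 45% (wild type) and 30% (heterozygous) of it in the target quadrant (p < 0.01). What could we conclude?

The first alternative I would consider is a motor difference, since slow swimmers could spend much of a short probe just reaching the target quadrant. To turn 45% into 30%, that would have to cost them 4.5 of their 30 seconds there. However, both groups cover about 6 m, or 20 cm per second, and both reach the visible platform in about 12 seconds. That leaves little room for a swimming or motivational deficit of the necessary size.

Vision also deserves a thought, because FLRT2 contributes to retinal wiring, and seeing a nearby platform is easier than using distal cues. Still, heterozygotes would need a loss severe enough to obscure large room cues while leaving cued escape untouched. That is possible but unlikely, and nothing in these results points to it.

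You could reasonably conclude that FLRT2 heterozygotes have impaired spatial learning or memory in this task, which is not explained by swimming ability or gross visual impairment. Wild types clearly favour the target quadrant, whereas heterozygotes are only slightly above the 25% chance level. I would describe this as poorer spatial memory performance at 24 hours after nine training trials. The probe alone cannot distinguish weaker acquisition from faster forgetting, so show the training curves alongside it.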